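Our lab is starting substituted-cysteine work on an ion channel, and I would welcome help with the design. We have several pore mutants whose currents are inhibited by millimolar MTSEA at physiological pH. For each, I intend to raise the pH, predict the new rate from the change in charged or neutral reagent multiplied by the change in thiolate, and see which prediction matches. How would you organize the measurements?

I would cross two pH values with two widely spaced doses, for example 7.4 and 9.5 with 2 and 0.1 mM. Both of your predictions assume that the chemical reaction sets the pace. In a pore, slow exposure of the cysteine may set it instead. A tenfold reduction in active reagent can then produce roughly twofold slowing, and your thiolate multiplier can predict acceleration that never comes. You could match the wrong species by accident.

During recording, alternate treated and untreated sweeps to track rundown, assess inhibition after washing, and supply intracellular cysteine to capture permeating reagent.

For analysis, divide total MTSEA by 1 + 10^(pH − 8.5) to obtain the charged concentration, and subtract that from the total for the neutral concentration. Try each as C in τ = τmin + τmin × K/C, fitting both the floor τmin and the half-maximal concentration K. Choose the form for which all conditions rise in order along a common line against 1/C.

Do this for every mutant, because the evidence for a floor is sparse and its size may differ between positions.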